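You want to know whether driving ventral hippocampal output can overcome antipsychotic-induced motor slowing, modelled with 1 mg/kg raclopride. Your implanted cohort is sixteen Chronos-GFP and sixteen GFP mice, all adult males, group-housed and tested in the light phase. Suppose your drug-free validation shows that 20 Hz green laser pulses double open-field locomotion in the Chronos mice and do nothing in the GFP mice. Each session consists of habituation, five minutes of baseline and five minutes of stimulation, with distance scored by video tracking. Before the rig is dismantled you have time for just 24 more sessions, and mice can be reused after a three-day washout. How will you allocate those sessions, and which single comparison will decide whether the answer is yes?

My validation shows that stimulation doubles locomotion without drug and that light alone does nothing. What remains unknown is whether stimulation still moves an animal whose D2 receptors are substantially blocked. Spreading 24 sessions across both viruses and both drug conditions would leave six per cell and spend half the sessions largely repeating what I know.

I could put every session into raclopride-treated Chronos mice and compare stimulation with baseline. However, stimulation always comes second, so a changing drug effect or continued habituation would be mixed into the result. A visible laser might also rouse a slowed mouse despite doing nothing measurable in an active one. Drugged GFP mice on the same schedule cover both possibilities.

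Reusing mice in a laser and sham crossover is tempting, and three days should clear raclopride. But responses to repeated D2 blockade can sensitize in a familiar context, and I have enough animals to avoid that. Each session's baseline already accounts for some individual variation. Sex, housing and light phase are shared, so they limit generalization without biasing the contrast.

At 1 mg/kg, baseline movement may approach zero, making fold changes misleading. Absolute distance avoids that, and a low baseline leaves ample room for an increase. The existing drug-free recordings provide a rough scale for how much movement is restored.

I will run twelve Chronos and twelve GFP mice once each, all on raclopride, interleaved and tested at a fixed interval after injection. The deciding comparison is stimulation-minus-baseline distance in Chronos versus GFP mice, with a clearly larger increase in Chronos mice counting as yes. My one check is that baselines in both groups fall well below their drug-free values, confirming that there was slowing to overcome. I am confident that this design can detect a substantial rescue, though it could miss a small one, and a positive result would not by itself mean that movement had returned to normal.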